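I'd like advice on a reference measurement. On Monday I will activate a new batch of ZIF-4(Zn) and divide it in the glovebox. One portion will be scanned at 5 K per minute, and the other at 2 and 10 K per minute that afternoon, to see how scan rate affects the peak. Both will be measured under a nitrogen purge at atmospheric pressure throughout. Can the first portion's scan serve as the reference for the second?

A fresh-powder scan represents other portions of its batch as long as they remain in the same state. That condition fails after calorimetry in nitrogen near 1 kbar, which lastingly raises the ZIF-4(Zn) transition and removes most of its signal. Your portions will meet nitrogen only as an atmospheric purge, so neither has that history. Calibrate the instrument for each rate, treat the baselines consistently, normalize by sample mass, and compare onsets and peak areas directly. Go ahead and use the first portion as your reference.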